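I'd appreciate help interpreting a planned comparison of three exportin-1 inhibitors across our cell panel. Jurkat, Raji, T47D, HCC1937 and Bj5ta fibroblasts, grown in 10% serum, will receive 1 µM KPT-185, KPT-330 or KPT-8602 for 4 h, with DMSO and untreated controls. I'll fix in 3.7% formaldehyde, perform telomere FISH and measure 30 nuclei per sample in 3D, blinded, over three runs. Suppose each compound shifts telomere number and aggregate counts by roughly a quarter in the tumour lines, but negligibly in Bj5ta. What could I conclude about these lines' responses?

The comparison rests on each line's change from its own DMSO control, which accounts for solvent and for baseline differences in ploidy and nuclear shape. Over four hours, telomere number mainly reflects how many spots can be resolved and detected, so a shift indicates reorganization and is unlikely to mean gain or loss of chromosome ends. Extensive death or cell-cycle redistribution would be needed to mimic a change of a quarter, and neither is likely so early.

One concern is that Bj5ta may have few aggregates to begin with, leaving little room for a decrease. That could weaken the aggregate comparison, so absolute counts are worth showing. It does not explain the stability of telomere number, however, since dozens of signals per nucleus leave ample room to detect a shift of that size.

Another is that long-cultured lines may respond differently from cells taken directly from patients. That difference could be considerable, but it cannot overturn a conclusion about these particular lines. It matters only if the claim is extended to tumours and normal tissues generally. Likewise, Bj5ta is a single hTERT-immortalized fibroblast line that differs from the others in lineage and growth rate, which limits the explanation of the contrast without making the contrast false.

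The supported conclusion is that, at 1 µM for four hours, all three inhibitors alter three-dimensional telomere organization in Jurkat, Raji, T47D and HCC1937, while Bj5ta responds little or not at all by these measures. Agreement among the compounds is consistent with exportin-1 inhibition as the cause, although they share related chemistry. The result would not rank their potency, show selective killing or establish that malignancy itself accounts for the greater response.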